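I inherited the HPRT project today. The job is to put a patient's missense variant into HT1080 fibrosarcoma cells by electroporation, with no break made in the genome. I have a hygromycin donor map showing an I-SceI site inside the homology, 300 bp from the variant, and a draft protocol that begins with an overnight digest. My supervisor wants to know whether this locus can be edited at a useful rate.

A quick run could make an editable locus look hopeless. Digesting first may leave me a third as many colonies and no targeted ones, and a variant so near the cut would usually be lost anyway. I will move the site about 1.2 kb from the variant, still flanked by homology, and deliver the donor circular with a nuclear-localized I-SceI expression plasmid so that it opens inside the cell. The evidence for this is slim, so I will run digested donor alongside, match total DNA, compare colonies per viable cell and sequence the targeted clones.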